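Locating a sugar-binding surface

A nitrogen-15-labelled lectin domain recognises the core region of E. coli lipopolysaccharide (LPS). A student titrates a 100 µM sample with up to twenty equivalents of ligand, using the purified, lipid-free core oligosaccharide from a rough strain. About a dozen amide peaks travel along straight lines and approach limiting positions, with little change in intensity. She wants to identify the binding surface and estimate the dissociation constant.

The first question in such a titration is whether the added ligand is available to the protein. With intact rough LPS, it often is not, because lipid A drives aggregation and there is no O-antigen to help dispersal. Smooth LPS is then the better starting material. Here, however, the ligand has no lipid. It dissolves as an ordinary sugar, its molar concentration is meaningful, and the standard analysis applies.

For each amide, calculate Δδ = √(ΔδH² + (0.14ΔδN)²). Display residues exceeding twice the standard deviation of the shifts on the structure. A contiguous patch indicates the binding region, although it does not establish the sugar's orientation.

Steady movement along straight lines is consistent with fast exchange between two states. With total protein concentration P and total ligand concentration L, fit the responsive peaks to the single-site equation:

Δδ = Δδmax × {(P + L + Kd) − √[(P + L + Kd)² − 4PL]}/(2P).

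Use one shared Kd and a separate Δδmax for each residue, correct for dilution, and inspect the residuals. The student can obtain both answers from her existing data.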